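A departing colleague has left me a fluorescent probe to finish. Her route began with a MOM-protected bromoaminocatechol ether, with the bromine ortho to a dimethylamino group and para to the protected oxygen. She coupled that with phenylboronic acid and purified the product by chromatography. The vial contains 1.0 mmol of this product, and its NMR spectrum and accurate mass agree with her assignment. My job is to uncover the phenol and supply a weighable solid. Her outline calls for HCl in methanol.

The first thing I need to decide is whether the acid's counterion matters. It would have mattered for her original bromide. With hydroxyl para and an amino group ortho, the carbon bearing bromine can apparently be protonated, allowing halide to carry the bromine off. HCl can then leave a mixture containing debrominated and chlorinated compounds. For that intermediate, I would have tried acetyl bromide in methanol to supply HBr and collected the hydrobromide.

However, the coupling has already replaced the bromine with phenyl. The compound in my vial has no carbon–bromine bond, so there is no bromine to lose or exchange. Her choice of HCl stands, and I will work as follows.

1. I will dissolve the 1.0 mmol in 6 mL of methanol and cool the flask in ice in the hood.
2. I will add 4.0 mL of 1.25 M HCl in methanol. That provides 5 equivalents, enough to protonate the amine and leave acid for cleaving the acetal.
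3. I will stir at room temperature and sample periodically for LC-MS. I am looking for the starting ion to give way to one 44 units lighter, as the MOM group is replaced by hydrogen. If cleavage is slow, I will continue overnight.
4. When the reaction is complete, I will evaporate under vacuum. If the hydrochloride is a gum, I will try triturating it with ether before drying it thoroughly.
5. I will confirm by proton NMR that the MOM signals have disappeared and check purity by HPLC.
6. I will obtain a chloride or elemental analysis before calculating the yield, since whoever makes the probe solutions will need the true formula weight.

Electron-rich aminophenols can oxidize in air, so I will store the salt cold, under nitrogen and away from light.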